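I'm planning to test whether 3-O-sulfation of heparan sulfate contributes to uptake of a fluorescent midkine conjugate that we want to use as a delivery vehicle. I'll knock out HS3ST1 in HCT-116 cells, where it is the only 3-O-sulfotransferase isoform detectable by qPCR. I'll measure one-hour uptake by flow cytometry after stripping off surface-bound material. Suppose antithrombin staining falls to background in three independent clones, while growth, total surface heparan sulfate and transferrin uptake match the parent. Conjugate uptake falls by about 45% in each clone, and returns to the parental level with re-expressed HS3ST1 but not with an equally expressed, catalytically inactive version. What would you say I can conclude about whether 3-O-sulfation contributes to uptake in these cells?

The conjugate starts in the medium, where some could shed its dye or aggregate. Either could produce fluorescence unrelated to normal midkine uptake, but every line receives the same preparation, and free dye has no obvious reason to depend on an active sulfotransferase. Such background would more likely shrink your effect than create it.

Next it meets the cell surface. Less heparan sulfate would mean less capture, but the total is unchanged, while the loss of antithrombin staining shows that the intended modification has gone. An undetected isoform could leave sites that antithrombin misses, although that would only make you underestimate the contribution.

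Bound conjugate then either enters or stays outside. Anything surviving the strip would count as uptake, so a binding difference could pass for an internalization difference. However, the leftovers would have to supply nearly half the parental signal to explain your result, which is unlikely with an effective strip.

Once inside, it can be recycled, degraded or dimmed by acid. Normal transferrin uptake and growth argue against a broad trafficking defect, though transferrin reports on only one route. Altered handling of midkine itself remains possible, but that would still be an effect on how much accumulates in an hour.

Could something other than the missing sulfate be responsible? Three independent clones make a clonal accident improbable, and rescue answers the off-target concern. The failure of equally expressed inactive enzyme ties the effect to catalysis.

I would conclude, with high confidence, that HS3ST1-dependent 3-O-sulfation contributes to uptake of this conjugate in HCT-116 cells, with its loss reducing one-hour accumulation by about 45%. That does not establish direct binding to the modified sugar or delivery to the cytosol, and your claim needs neither. If the strip is not already validated, confirm that it brings cells incubated with conjugate on ice close to background. Otherwise, I would write up the result as it stands.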